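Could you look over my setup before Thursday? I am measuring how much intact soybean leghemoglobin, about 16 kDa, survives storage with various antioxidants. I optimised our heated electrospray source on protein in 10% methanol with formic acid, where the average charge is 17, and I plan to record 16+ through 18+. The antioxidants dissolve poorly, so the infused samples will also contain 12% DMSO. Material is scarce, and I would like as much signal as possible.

Choose your charge states again using protein in 12% DMSO. Although DMSO concentrates in evaporating droplets, at this level it can lower charge, even after acid has unfolded the protein. Multiplying 17 by 0.85–0.9 suggests a centre near 15+, so your planned range could miss much of the signal. Reports differ between laboratories, so confirm this by infusing one control in the exact sample solvent with your final source settings. Record the whole envelope, and keep the three adjacent states with the largest summed intensity, provided they include the tallest peak.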